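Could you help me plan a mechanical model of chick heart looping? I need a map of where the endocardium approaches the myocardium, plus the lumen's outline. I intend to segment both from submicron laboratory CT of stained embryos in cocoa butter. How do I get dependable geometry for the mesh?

Your mesh depends on a single-cell sheet, which can blur, fade or collapse in an unshielded tube. Realigning projections cannot restore its shape. Put three layers of aluminised Mylar (about 120 μm combined) around the tube, set the exposure to allow for their filtering, and retain drift correction. Verify the gain in sharpness and signal on spares, scanning with and without film in both orders.

Even wrapped hearts show shrinkage and collapsed lumens. Use CT to identify the layers, and take the mesh's shape and spacing from confocal stacks acquired before CT preparation.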